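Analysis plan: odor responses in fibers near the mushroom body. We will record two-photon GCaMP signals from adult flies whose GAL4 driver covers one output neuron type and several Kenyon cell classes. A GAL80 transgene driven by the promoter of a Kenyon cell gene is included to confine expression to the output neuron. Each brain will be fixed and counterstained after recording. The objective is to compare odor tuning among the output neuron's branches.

GAL80 can leave whole cell groups labeled even when they express the gene that supplied its promoter. Treating all fluorescence as output neuron activity could therefore misattribute Kenyon cell responses.

Each parental cell class will remain a candidate until its counterstained somata are shown to lack GCaMP. In each brain, we will first map the known arbors of persisting classes, then place provisional regions of interest on the remaining branches. Intermingled fibers within labeled lobes will stay unattributed. Branch identity will be confirmed with an independent split-GAL4 line, also checked for additional cells.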